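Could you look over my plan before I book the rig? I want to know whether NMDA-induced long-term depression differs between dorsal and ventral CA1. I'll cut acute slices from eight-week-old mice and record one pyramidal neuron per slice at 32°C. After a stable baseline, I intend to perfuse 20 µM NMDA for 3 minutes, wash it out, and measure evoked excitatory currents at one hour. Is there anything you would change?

End the NMDA pulse by switching straight into 100 µM APV, an NMDA receptor antagonist, for 5 minutes. Have that line primed before you patch.

Your washout plan assumes that every neuron comes back. People who work with CA1 at this age find that some can stay depolarized for good after exactly your dose. If you discard those, you may be comparing only the hardiest dorsal cells with the hardiest ventral ones.

Make all your artificial cerebrospinal fluid with 1.3 mM MgCl₂ and 1 mM sodium ascorbate, which experience shows are good for cell health. You will still get depression, since the antagonist arrives after induction. Cells typically fire for a few minutes, repolarize, and show currents down by roughly 30% at an hour.

Whether this saves more cells than washing alone, or changes the size of the depression, hasn't been tested directly. So run time-matched APV-only controls in both regions and report losses for all four groups. Should failures continue, reduce the pulse equally in both regions and verify that it still depresses the synapses.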